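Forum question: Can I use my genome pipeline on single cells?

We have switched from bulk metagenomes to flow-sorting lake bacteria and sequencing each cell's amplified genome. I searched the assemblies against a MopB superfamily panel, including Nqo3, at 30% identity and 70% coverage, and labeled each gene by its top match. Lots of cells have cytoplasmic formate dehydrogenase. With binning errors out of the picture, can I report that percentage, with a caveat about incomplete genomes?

Best answer: Not yet. The complex I subunit Nqo3/NuoG shares this enzyme's fold and iron-sulfur domains but lacks its molybdenum or tungsten cofactor. One missing ligand barely changes a score, so NuoG can match formate dehydrogenase best even with Nqo3 in your panel. Sorting cells cannot fix that.

Align every hit, however strong, with characterized members of both families, and locate the metal-ligand column from a known structure. Keep sequences with cysteine or selenocysteine there, exclude well-aligned ones without it, and leave fragments unresolved. Report the fraction of cells with a retained gene, with and without unresolved candidates.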